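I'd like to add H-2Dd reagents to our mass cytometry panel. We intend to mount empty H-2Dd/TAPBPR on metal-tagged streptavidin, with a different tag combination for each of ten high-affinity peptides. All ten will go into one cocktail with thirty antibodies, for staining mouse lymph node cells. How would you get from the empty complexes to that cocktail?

Your coding assumes that an exchange is finished before its products meet. A catalyst that clings to its substrate can slow that exchange, escape removal by washing, and carry on working in the mixture.

Here, residual TAPBPR could move peptides between differently tagged tetramers, so that cells are assigned the wrong specificity. Weak signals might also fall below your gates. I can't give the size of either effect on your instrument, but in fluorescence staining, H-2Dd loaded for an hour needs roughly 2.5 times more tetramer to reach half-maximum. It still holds TAPBPR after exhaustive washing, even with a tight-binding peptide.

Load the ten separately, overnight at 4 °C, with ten moles of peptide per mole of monomer. Block with biotin and pass about 1,000 volumes of PBS through each on a 100 kDa filter. Combine them only after SDS-PAGE shows that the 45–50 kDa TAPBPR band, visible in a no-peptide control, has vanished.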